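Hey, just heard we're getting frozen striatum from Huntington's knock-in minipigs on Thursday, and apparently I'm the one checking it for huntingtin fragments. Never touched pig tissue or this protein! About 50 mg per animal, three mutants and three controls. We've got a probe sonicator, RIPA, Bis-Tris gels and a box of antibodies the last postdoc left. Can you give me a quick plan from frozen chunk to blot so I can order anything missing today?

Order 3 to 8% Tris-acetate gels with matching buffer, nitrocellulose, a high-range ladder and protease inhibitors. Check the box for EPR5526 (N-terminal) and MW1 or 1C2 (expanded polyglutamine), and buy what's missing. Pig tissue needs no special treatment.

- Keep half frozen. Homogenise 25 mg in 250 µL cold RIPA with inhibitors, sonicate briefly, and spin at 15,000 g for 15 minutes.
- Heat 40 µg in reducing LDS buffer at 70°C for ten minutes.
- Use Bis-Tris for fragments and Tris-acetate for full-length protein (350 kDa).
- Wet transfer to nitrocellulose, about an hour for fragments and overnight for full-length, then probe with both antibodies.

Look for mutant-only bands, which run above their predicted size. Save the pellets for formic acid extraction if none appear, since fragments aggregate. If your pigs carry human exon 1, mEM48 is another fallback, since 1C2 can miss the shortest fragment in mice. Labs and species may differ, so check with a repeat-matched exon 1 control.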